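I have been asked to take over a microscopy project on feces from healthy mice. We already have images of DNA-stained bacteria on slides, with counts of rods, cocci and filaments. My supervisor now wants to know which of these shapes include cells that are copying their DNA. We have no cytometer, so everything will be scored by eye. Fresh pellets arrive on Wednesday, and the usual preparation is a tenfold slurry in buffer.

EdU incorporation would make new DNA visible, and I am tempted to pulse the cells in the slurry's own liquid. However, that diluted supernatant yields essentially no labeling, probably because it cannot support replication. A microscope needs incorporated label just as a cytometer does, so photographing more fields would not help.

The medium is therefore my main decision. I will combine equal volumes of supernatant and reduced brain heart infusion broth with hemin, which should label about as well as broth alone. Washed cells go in at 1:10, with 20 µM EdU, for three anaerobic hours at 37°C. Then I will fix in 40% ethanol, click with 5 µM far-red azide, wash and add SYBR Green.

For each shape, I will divide far-red cells by green cells and subtract that ratio from a clicked no-EdU slide. The recipe comes from one laboratory, so I also want a pure-broth slide. If it alone lights up, I should revisit the medium.

My figure legend must say "replication potential," since I fed these cells. Dark cells could still be dividing without incorporating the label.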